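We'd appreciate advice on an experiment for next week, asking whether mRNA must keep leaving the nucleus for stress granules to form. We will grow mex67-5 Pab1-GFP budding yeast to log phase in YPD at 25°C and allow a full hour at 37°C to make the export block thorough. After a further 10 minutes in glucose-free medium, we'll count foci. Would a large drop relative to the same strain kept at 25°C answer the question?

Taken at face value, that drop would credit the export block with something heat does unaided. Wild-type yeast grown your way also form granules poorly after an hour at 37°C.

Add a MEX67 strain and warm it for 0, 10 or 60 minutes. Score fed cells and cells starved for 10 and 30 minutes, using the unwarmed 10-minute count as your reference because granules ordinarily begin fading by 30. It is unclear whether preheated cells catch up, but if yours do, consider scoring later.

If they stay low, cut the shift to 10 minutes in prewarmed medium. That may be too brief for some alleles, so confirm nuclear poly(A) RNA accumulation by oligo(dT) hybridization before starvation. Unshifted mex67-5 must still form granules. Should export persist, use a tetracycline-repressible MEX67 with 10 μM doxycycline for 2.5 hours, checking depletion by Western blot and granule formation in treated wild type.

Claim a role for export only when a confirmed block lowers foci under conditions that spare the wild-type response.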